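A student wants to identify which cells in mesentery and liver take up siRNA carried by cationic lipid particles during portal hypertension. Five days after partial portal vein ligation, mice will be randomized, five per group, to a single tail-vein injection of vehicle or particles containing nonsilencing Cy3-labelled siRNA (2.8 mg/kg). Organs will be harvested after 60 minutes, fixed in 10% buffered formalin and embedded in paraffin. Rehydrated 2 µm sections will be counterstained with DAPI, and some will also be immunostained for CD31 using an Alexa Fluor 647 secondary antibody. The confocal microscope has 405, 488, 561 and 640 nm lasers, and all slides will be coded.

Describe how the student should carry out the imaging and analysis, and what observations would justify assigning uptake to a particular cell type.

The first thing to consider is what else could glow in the Cy3 channel. Formalin-fixed liver, red cells and vascular elastic fibres all autofluoresce, and elastin lies right beside the endothelium. To mislead you, though, that background would have to rival the label and be missing from identically processed vehicle mice. At 2.8 mg/kg, concentrated Cy3 puncta should stand out, and your vehicle group will show the background directly.

Processing could also remove signal. Paraffin embedding extracts lipid, but the dye is on the siRNA, and material held within fixed cells should generally remain detectable. Comparing DAPI-only sections with adjacent immunostained ones will reveal any serious loss during antigen retrieval.

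The remaining concern is proximity, since thin endothelium lies against luminal particles and, in liver, Kupffer cells. Confocal imaging of 2 µm sections should resolve many cases, although some sinusoidal signal will remain ambiguous, particularly where CD31 is weak.

Have the student acquire DAPI at 405 nm, Cy3 at 561 nm and CD31 at 640 nm sequentially, using the free 488 nm channel to recognize broad autofluorescence. Set unsaturated exposures on pilot slides, check bleed-through on sections lacking each label, and hold settings constant. Choose fields from DAPI and CD31 without viewing Cy3, then collect short z-stacks with a high-aperture objective at about one Airy unit. Outline cells without Cy3, apply a vehicle-derived threshold for each tissue compartment, and report intensity and the fraction of positive cells per mouse.

Endothelial uptake is justified when Cy3 puncta exceed vehicle background, lack matching broad fluorescence and repeatedly lie within CD31-outlined cells, ideally beside the nucleus. A luminal rim alone shows only association. Hepatocytes can be assigned by morphology, whereas naming Kupffer cells or mesenteric macrophages requires a marker such as F4/80 on additional sections.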